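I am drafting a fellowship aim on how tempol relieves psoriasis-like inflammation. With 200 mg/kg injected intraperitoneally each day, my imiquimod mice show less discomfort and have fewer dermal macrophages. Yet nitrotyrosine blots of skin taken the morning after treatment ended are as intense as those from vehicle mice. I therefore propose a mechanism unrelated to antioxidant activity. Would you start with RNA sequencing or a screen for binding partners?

I would first test the premise, because your blot cannot exclude antioxidant action. Tempol can lower skin nitrotyrosine within half an hour and leave no trace of that fall by the next morning, while still easing inflammation.

Run a dedicated cohort with healthy controls, and harvest diseased tempol and vehicle mice at both 30 minutes and 24 hours after their final injection. Offset the injections to keep intervals exact, match the time since cream, and freeze the skin immediately. Compare GAPDH-normalized whole lanes at each time, once you have confirmed that disease raises the signal.

If the signal drops only early, you have transient suppression of nitration, and your argument for an unrelated mechanism disappears. Rewrite the aim to ask whether that suppression causes the benefit, which a blot cannot establish.

If neither time shows a drop, try an intermediate one, since the time course is poorly mapped. A broad search such as RNA sequencing becomes easier to justify if that is negative too.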